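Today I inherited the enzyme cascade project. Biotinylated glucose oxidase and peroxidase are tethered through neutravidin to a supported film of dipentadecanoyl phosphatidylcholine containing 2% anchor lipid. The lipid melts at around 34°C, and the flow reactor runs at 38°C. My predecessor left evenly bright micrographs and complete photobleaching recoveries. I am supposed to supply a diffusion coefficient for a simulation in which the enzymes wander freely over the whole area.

Can I really promise the whole area? Complete recovery tells me only that fluid paths connect. Four degrees above melting, attaching neutravidin might create tiny gel patches that the micrographs would blur away. That behaviour is inferred from a different lipid system, so I have to test ours.

The key evidence will be a pair of atomic force images, about 3 µm wide and both at 38°C. I will take one of the naked film and one after an hour with neutravidin at reactor loading. Patches that arrive with protein, melt reversibly on heating and are absent from a coated DMPC control would point to gel.

That DMPC control also gives me a fully fluid benchmark, provided support, anchor content, coverage and temperature agree. For each film I will briefly bleach a uniform disc of radius w, read the half-time t, and use D = 0.224w²/t. Slower motion would support the images, though the lipids may differ inherently too.

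Meanwhile, I will tell the modellers that the fluid is continuous but may contain obstacles.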